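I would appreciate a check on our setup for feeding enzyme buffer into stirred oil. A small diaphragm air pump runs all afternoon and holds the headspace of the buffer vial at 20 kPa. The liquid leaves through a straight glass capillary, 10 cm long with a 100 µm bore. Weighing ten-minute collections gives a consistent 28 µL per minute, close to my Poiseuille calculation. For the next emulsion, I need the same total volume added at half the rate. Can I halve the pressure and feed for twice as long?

Yes, that plan is sound. Poiseuille estimates become misleading when a pump is powered for only milliseconds, since the shot can end before the motor has brought the tubing up to pressure. Your pump runs continuously and the vial stays pressurized, so the steady-flow calculation applies.

1. Use Q = πr⁴ΔP/(8ηL), where Q is flow rate, r is bore radius, ΔP is the pressure drop along the capillary, η is viscosity and L is length. With the same buffer and capillary, flow is proportional to ΔP.
2. Set the headspace to 10 kPa and let the gauge settle. Expect roughly 14 µL per minute. Surface tension at the outlet uses up a little of the pressure, so the rate may be slightly lower.
3. Weigh a few timed collections, and divide each mass by density and time to obtain the flow rate. Adjust the pressure as needed.
4. Feed for twice your previous duration, keeping the temperature and the height of the vial unchanged.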